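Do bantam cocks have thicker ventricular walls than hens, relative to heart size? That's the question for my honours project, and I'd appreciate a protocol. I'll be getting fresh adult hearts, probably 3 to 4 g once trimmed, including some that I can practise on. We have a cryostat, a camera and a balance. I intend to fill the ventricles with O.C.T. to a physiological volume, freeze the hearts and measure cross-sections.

Fill each ventricle with only half its predicted stroke volume. In millilitres, that is 0.5 × 0.175 × M^1.05, where M is trimmed heart mass in grams, so about 0.28 mL at 3 g and 0.38 mL at 4 g. The full, physiological-looking amount can burst the right wall of a bird heart at freezing and spoil it for measurement.

The half fill comes from hands-on work with adult junglefowl and tinamous, so confirm it on your practice bantams, using this sequence.

1. Wash the heart with 0.9% NaCl, then stop it in diastole in cold arrest solution (100 mM KCl, 40 mM NaCl, 10.1 mM Na₂HPO₄, 2 mM CaCl₂ and 1.8 mM K₂HPO₄, at pH 7.4).
2. Dissect away the outflow tract, fat and atria no later than six hours after death. Blot the heart and record its mass to 0.01 g.
3. Inject the half volume calculated for that individual, and examine the right wall. If it has already split, check your dissection and inject less next time.
4. Straighten the heart on its long axis and freeze it. A tilted heart gives oblique sections.
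5. Advance through it transversely, 500 micrometres at a time, photographing it on the holder with a scale. If new tears appear, a smaller fill is the first thing to try. If the cavities have collapsed, make sure nothing leaked before using more.
6. Find the two consecutive sections nearest the apex that still contain the right atrioventricular valve. Take ten measurements spanning each free wall in each section, and average them.
7. Measure the section's total area, A, and divide thickness by 2 × √(A/π). This lets you compare larger and smaller hearts.

When the practice hearts come out untorn with clear chambers, prepare cocks and hens at that one fraction and compare their size-adjusted thicknesses.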